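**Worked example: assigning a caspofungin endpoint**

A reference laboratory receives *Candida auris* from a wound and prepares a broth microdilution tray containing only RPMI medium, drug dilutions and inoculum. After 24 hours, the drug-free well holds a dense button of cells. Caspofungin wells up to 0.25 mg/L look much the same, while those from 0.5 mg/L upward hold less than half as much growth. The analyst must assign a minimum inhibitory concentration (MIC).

On colorimetric panels such as YeastOne, inhibited *C. auris* can turn the metabolic dye pink throughout the caspofungin row, and the analyst must then set color aside and judge growth. This tray contains no dye, so that false signal cannot arise. The ordinary reference endpoint applies, namely the lowest concentration that reduces growth by at least 50% relative to the control. The MIC is 0.5 mg/L, and no rereading is required. As always, conclusions about echinocandin resistance should also draw on micafungin and anidulafungin.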